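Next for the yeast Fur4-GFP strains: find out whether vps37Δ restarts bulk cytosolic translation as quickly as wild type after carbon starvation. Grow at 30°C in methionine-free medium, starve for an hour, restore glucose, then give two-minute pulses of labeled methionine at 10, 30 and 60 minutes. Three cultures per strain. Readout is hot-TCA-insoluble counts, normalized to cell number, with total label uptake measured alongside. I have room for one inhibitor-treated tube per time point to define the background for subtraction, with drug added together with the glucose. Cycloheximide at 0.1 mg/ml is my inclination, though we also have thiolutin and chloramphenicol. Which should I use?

Whatever survives the inhibitor will be subtracted, so the treated tube should retain every source of counts except cytosolic translation. Those sources include label adsorbed to the precipitate or filter and a small mitochondrial contribution. Methionine attached to tRNA is already removed by the hot TCA.

Thiolutin chiefly inhibits transcription. Messages that persist through starvation can return to ribosomes when glucose is restored, so a thiolutin blank would contain part of the very recovery being measured. Chloramphenicol inhibits mitochondrial ribosomes and leaves cytosolic ones working, so subtracting that tube would remove nearly all the desired signal. Cycloheximide blocks cytosolic elongation while sparing mitochondrial synthesis, which is the required division, and 0.1 mg/ml acts well within the ten minutes before the first pulse.

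The treated cells also differ in having spent up to an hour without making protein. Their methionine pools and permease levels may drift, changing how much label enters. This would matter if the blank were a large, uptake-dependent share of the signal, but after hot TCA it should be small beside incorporation in refed cells. Even an appreciable proportional error in it would then barely move the result. Cycloheximide can influence permease trafficking, including that of Fur4, but Fur4-GFP localization is not the readout, and the experimental tubes receive no drug.

A single blank per time point must also serve both strains. Loss of Vps37 affects endosomal sorting and gives no particular reason to expect resistant ribosomes or substantially different adsorption of label. It could alter methionine transport in the untreated cultures, but total uptake is already being measured to help distinguish that from altered translation. Normalizing to cell number accounts for any difference in growth between treated and untreated tubes.

Use cycloheximide at 0.1 mg/ml, added with the glucose as planned, and subtract its counts at each matching time point.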